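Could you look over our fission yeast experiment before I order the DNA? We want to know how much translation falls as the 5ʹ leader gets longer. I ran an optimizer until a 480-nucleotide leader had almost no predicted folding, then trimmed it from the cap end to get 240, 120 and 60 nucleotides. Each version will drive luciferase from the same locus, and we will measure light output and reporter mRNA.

A curve from these constructs could blame length for repression caused by sequence. Selecting against pairing can enrich short cytosine-rich motifs reported to inhibit initiation in budding yeast, and longer pieces carry more copies. Trimming also gives each construct a different cap end, which may change ribosome recruitment.

Keep the first 45 nucleotides and the start codon context identical, and add length between them. Rerun the optimizer with repressive motifs and upstream start codons banned everywhere, including junctions. Lacking a motif list, ban adjacent cytosines, an untested shortcut that removes both implicated motifs. Reward sequence diversity, and check pairing across the whole mRNA for every version.

Then tabulate motifs and adenine-rich tracts, which mildly boost translation, against length. Add an independently designed leader at one length and a cap-distant hairpin to test for scanning. Confirm transcript starts, and divide light by mRNA.

In budding yeast, expect roughly a twofold loss from 50 to 500 nucleotides. That figure rests on one reporter and may not hold in your species, so check any steeper drop by redesigning the added segment at the same length.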